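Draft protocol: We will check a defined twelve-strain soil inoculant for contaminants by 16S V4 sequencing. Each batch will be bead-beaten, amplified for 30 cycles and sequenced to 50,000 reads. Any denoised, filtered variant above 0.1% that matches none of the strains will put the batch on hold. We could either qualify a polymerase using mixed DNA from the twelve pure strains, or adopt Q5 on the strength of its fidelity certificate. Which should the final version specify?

Comments: The second option accepts a certificate for one defect in a test that two different defects can trigger. Passing on the certified defect says nothing dependable about the other, particularly if later checks are poor at catching it.

Here the certificate addresses wrong bases, which denoising largely eliminates. The twelve strains can also form chimeras when partial products prime on each other's genes. A chimera that slips through filtering above 0.1% would look like a contaminant and hold up a clean batch.

Specify the first option, because high fidelity can coexist with heavy chimera formation. Limited evidence puts Q5 near 8% at 30 cycles and AccuPrime near 1%.

1. Amplify the strain mixture and typical batch extracts with Q5, AccuPrime and KAPA HiFi at 20, 25 and 30 cycles.
2. Generate all two-parent chimeras of the reference sequences. Flag mixture reads at least three bases closer to a chimera than to any reference, and express them as a percentage of all reads.
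3. Calculate denoised base errors on the remaining reads.
4. Run the routine chimera caller and record what it misses.
5. Adopt the enzyme and lowest cycle number that give sufficient product with no false variant above 0.1%.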